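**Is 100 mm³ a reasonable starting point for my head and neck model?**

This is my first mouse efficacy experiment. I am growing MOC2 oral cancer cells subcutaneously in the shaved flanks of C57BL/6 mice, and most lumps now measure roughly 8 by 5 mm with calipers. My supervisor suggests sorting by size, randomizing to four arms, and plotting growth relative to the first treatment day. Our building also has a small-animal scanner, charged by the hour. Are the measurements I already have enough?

Yes, calipers are enough for this experiment, and your supervisor's design is standard.

The head and neck models that need special care are those implanted in the cheek itself. An early tumor there is embedded in muscle, and the instrument spans both. You can record 100 mm³ from a cheek containing next to no tumor, even with blinded repeats. People using that site should get starting volumes from scans, or else randomize on a set day and give up relative growth.

You injected into the flank. Your lumps stand out from the body wall and you can feel their edges, so the cheek problem does not carry over merely because the cells are oral in origin.

Here is how to proceed.

1. Write down your entry range before allocating, for example 75 to 125 mm³, together with your analysis day and approved stopping criteria.
2. Keep the site shaved, and bring the jaws just into contact with the lump. Record its long axis and perpendicular width.
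3. Use length × width²/2. Your typical lump comes to 8 × 25/2, or 100 mm³.
4. Sort eligible mice from smallest to largest. Within each successive set of four, randomly send one to each arm.
5. Measure about three times weekly, with group labels and past numbers out of sight.
6. Divide each mouse's volume by its value on the first treatment day. Show the raw volumes too, and use either your single chosen day or a model that accounts for repeated measurements to compare arms.
7. Report any early removals, including those for ulceration, since silently losing animals distorts the curves.

Since you are new to the technique, ask an experienced labmate to measure a handful independently and compare how firmly you each close the jaws. You do not need to pay for scanner time to answer this question.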